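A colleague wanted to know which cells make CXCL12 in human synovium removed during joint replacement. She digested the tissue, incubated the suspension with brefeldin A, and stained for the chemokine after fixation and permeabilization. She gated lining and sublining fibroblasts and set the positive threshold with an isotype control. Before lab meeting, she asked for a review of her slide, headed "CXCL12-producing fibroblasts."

Counting positive cells after a secretion block is the standard approach, but antibody added to permeabilized cells binds protein on the outside as well as the inside. CXCL12 sticks to receptors and heparan sulfate, so a fibroblast coated with its neighbors' chemokine can pass as a producer. Neither of her precautions helps, since brefeldin A leaves bound ligand behind and the isotype addresses only nonspecific staining. If lining and sublining cells capture different amounts, even their ranking could be wrong.

She should repeat the experiment, giving most attention to steps 2 and 5.

1. Add brefeldin A from the start of digestion, for about four hours altogether.
2. Divide each donor's cells. Stain one tube for CXCL12 intact on ice, then fix and permeabilize it, to obtain surface signal. Stain the other after permeabilization to obtain total signal. Keep antibody, concentration and instrument settings identical, and give each tube a background control.
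3. Subtract background from each subset's median. Within each donor, total minus surface estimates internal protein, and surface divided by total gives the surface fraction. Compare subsets on the internal value.
4. Check this estimate, which fixation can distort, by covering surface epitopes with unlabeled antibody of the same clone before staining internally.
5. Measure transcripts in both subsets by sorted-cell qPCR or in situ hybridization, because cells can also endocytose chemokine. Assign production where RNA and internal protein agree.
6. Inspect endothelium and other compartments before claiming a principal source.

Mainly external protein with little RNA would suggest capture, without excluding some synthesis or identifying the supplier. The arithmetic is unvalidated, and evidence for unequal capture comes from mouse melanoma, so her own surface fractions must decide whether it matters in synovium. Meanwhile, the slide should read "CXCL12-positive fibroblasts" and note that the assay cannot separate synthesized from surface-bound protein.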